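To find out whether a simulation captures the brain's map of space, neuroscientists sample moments of real and simulated activity and compare their geometry. Sample at random, and a simulation without oscillations looks clearer. Take the most active moments, and the recording wins, probably because you have caught its dependable rhythmic peaks.

Now visit a lung laboratory, where cells made from stem cells are being compared with the natural article. The natural cells need helper fibroblasts, so it seems fair to give everybody fibroblasts. But those helpers push the manufactured cells away from their lung identity.

You see what these share: the common treatment has taken sides.

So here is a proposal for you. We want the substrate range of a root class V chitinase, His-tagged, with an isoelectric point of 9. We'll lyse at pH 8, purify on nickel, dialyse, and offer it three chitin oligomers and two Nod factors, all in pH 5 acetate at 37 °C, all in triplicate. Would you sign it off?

Our contestants are the two kinds of substrate, and our sampling rule, or our fibroblasts, is a protocol handed down from chitin work. We should suspect it of favouring chitin. Indeed, for one enzyme of this kind, it gives clear oligomer cleavage and no detectable Nod factor cleavage, although the enzyme can do both. We would leave a whole substrate class off our list.

Is the assay too acidic, or is the protein unstable near its isoelectric point? Either is plausible, so we can't just switch one rule as the neuroscientists can. Lyse cold at pH 7.5. The moment the protein comes off the column, add an equal volume of glycerol and bring it to pH 7. Forget dialysis, because diluting strongly into the reaction handles the imidazole. Then, before you believe any negative, give that fresh enzyme twelve hours with the Nod factors in pH 7 phosphate, next to an empty-vector control.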